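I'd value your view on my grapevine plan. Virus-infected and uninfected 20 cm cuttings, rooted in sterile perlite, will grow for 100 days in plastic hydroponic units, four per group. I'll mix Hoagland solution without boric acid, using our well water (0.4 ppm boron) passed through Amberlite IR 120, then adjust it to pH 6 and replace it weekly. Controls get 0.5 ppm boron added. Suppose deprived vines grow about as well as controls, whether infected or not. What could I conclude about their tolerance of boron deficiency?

Let's follow what a root actually meets. Boron in our well water is mostly uncharged boric acid, with a pKa near 9.2. Amberlite IR 120 exchanges cations, so it captures calcium and magnesium while boric acid passes through. Our deprived root therefore sits in about 0.4 ppm boron, against 0.9 ppm for controls.

Is that enough to matter? Standard Hoagland solution contains about 0.5 ppm, so we are supplying nearly the normal amount. Hour by hour, boric acid enters the root, travels up with the transpiration stream and cross-links pectin in new walls. Every week we replenish it, so on day 100 the vine has probably never been short. Reserves in the cutting could also delay deficiency, but they are secondary to this continuing supply.

We could conclude nothing about deficiency tolerance, or whether infection alters it. Similar growth is what we would expect from two adequately supplied groups. We should use a boron-selective resin such as Amberlite IRA743, or verified low-boron ultrapure water, avoid borosilicate glass, and measure the finished solution, aiming for roughly 0.01 ppm or less. Then we should confirm that boron falls in young leaves before interpreting growth.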